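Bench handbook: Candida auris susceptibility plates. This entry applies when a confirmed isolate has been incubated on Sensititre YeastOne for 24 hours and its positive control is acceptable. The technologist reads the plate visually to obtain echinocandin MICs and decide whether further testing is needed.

1. Check whether every caspofungin well is pink. Inhibited wild types can cause this, so it does not establish resistance.
2. If so, use a magnifying mirror to find the lowest concentration with about 50% less growth than the control. Record that MIC, because growth reveals inhibition that the dye conceals.
3. Read micafungin and anidulafungin by color, which misses less resistance for these drugs. Refer either result above 0.25 mg/L for FKS1 sequencing.
4. Verify these rules with sequenced strains before adoption, as they are off-label and lightly tested.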